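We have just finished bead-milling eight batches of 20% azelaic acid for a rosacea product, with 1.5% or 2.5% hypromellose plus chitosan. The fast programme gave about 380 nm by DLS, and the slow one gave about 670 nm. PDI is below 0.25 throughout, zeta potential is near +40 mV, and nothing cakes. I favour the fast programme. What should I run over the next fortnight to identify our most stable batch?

Start with optical microscopy today, and let it decide which batches are eligible. Your fast programme may be the riskier one, because finer azelaic acid dissolves more readily and feeds needles, particularly on warming. DLS can overlook those needles, and neither charge nor lack of caking excludes them.

View each batch redispersed and undiluted at 200× and 500×, photographing a fixed number of fields without letting the slide dry. Log those with needles over 2 µm as initial failures and drop them from the storage analysis.

Hold the remainder sealed at room temperature and 40 °C, and inspect again on day ten. Repeat DLS using drug-saturated solution filtered at 0.1 µm, but reject needle-bearing batches regardless of the readings.

Select from what is left, then confirm with independent batches and in your product base. Should nothing pass, ease the milling and try hypromellose near 3%. Support for that level is limited, so screen the new batches in the same way. Shelf life will need longer testing.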